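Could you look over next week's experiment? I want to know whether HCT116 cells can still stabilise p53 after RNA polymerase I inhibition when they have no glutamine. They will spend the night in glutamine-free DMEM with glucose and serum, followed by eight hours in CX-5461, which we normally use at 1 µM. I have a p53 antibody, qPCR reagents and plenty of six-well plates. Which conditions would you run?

Add a 10 µM arm. Without glutamine, your usual 1 µM can fail even to lower pre-rRNA, so a flat p53 blot would leave your question unanswered. About 10 µM can restore both the RNA fall and the p53 rise. The resistance is unexplained, as the cells keep making uL5 and uL18, the proteins that inhibit MDM2.

Precondition for 16 hours with 0 or 4 mM glutamine. Give both sets vehicle, 1, 3 or 10 µM for eight hours. Blot p53 and run RT-qPCR against the 5′ external transcribed spacer, dividing each value by the vehicle value from the same medium. Adopt the lowest dose that moves both. Evidence for rescue is narrow, so let this titration decide.

If neither moves, suspect the dose. Look for a downstream block only if pre-rRNA falls while p53 stays flat. Include an MDM2 inhibitor to show that p53 can accumulate, and confirm reduced transcription by nascent RNA labelling.

Because CX-5461 also targets topoisomerase II, follow any rescue with γH2AX measurement, uL5/uL18 knockdown and separately titrated BMH-21 before calling it nucleolar stress.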